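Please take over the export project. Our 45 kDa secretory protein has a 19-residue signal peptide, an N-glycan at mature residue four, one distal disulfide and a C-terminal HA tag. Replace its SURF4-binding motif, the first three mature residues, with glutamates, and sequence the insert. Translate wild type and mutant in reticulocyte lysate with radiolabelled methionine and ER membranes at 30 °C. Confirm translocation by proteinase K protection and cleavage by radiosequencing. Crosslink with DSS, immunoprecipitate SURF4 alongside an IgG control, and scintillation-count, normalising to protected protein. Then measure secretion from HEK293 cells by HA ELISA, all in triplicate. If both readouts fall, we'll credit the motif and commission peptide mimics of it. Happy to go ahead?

Let's travel with the new chain into the ER. Signal peptidase first exposes its mature amino terminus. Three glutamates beside the cleavage site could impair entry or shift the cut, but protease protection and radiosequencing address those risks, and normalising to protected protein allows for differences in yield.

At about the same time, oligosaccharyltransferase encounters residue four. The sequon is intact, but we have placed three negative charges immediately beside it, and local sequence can affect glycosylation efficiency, though findings for acidic residues in this position vary from lab to lab. If occupancy changes, so may calnexin binding, folding and access to the terminus. Both SURF4 crosslinking and secretion could then fall without the motif being directly responsible. Neither scintillation counts nor an HA ELISA would reveal that shared cause.

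Next, the chain needs its disulfide. The mutation is unlikely to disturb a distant bond directly, but reticulocyte translation mixtures and membrane preparations commonly contain DTT, which reaches the lumen. Our protein could therefore be translocated, cleaved and fully protected while remaining reduced and held by chaperones. We would then be testing a form that SURF4 might rarely meet in HEK293 cells.

Finally, DSS needs accessible amines. Both proteins retain a free amino terminus, so unless the original motif contains lysine, we have removed no reactive group. The IgG control reasonably covers nonspecific precipitation, and the HA tag is far from the mutation, making unequal detection unlikely.

I would proceed with two precautions before commissioning mimics. First, we should compare glycan occupancy in both systems by gel mobility with and without PNGase F, choosing another disruptive tripeptide if it differs. Second, we should support disulfide formation with oxidised glutathione during translation, confirming oxidation in alkylated samples. I cannot say either problem will occur, but both are credible. If equally glycosylated, oxidised proteins still differ in both readouts, I would be fairly confident in crediting the motif.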